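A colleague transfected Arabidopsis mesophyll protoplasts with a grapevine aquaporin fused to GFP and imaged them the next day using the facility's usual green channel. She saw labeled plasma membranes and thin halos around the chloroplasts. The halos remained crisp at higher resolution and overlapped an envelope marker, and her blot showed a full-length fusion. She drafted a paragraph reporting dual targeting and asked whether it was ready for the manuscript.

The envelope claim is premature because none of her checks identifies what emits the halo. Ordinary GFP settings can pick up chloroplast autofluorescence as a rim, despite chlorophyll's distant red peak. That rim survives better resolution and can coincide with an envelope marker. The blot shows only that the fusion is intact.

She should measure green-channel fluorescence lifetimes at the halo, plasma membrane and chloroplast interior. The plasma membrane supplies her GFP reference, typically 2–3 ns, while the interior usually decays faster. Spectral unmixing against GFP and unlabeled chloroplasts is the alternative. Only a halo with GFP's signature makes her marker overlap meaningful.

Because the artifact's brightness is poorly characterized, she also needs untransfected protoplasts acquired and displayed identically. After scanning wavelengths to favor GFP over background, she should reimage. Halos that disappear while the cell boundary stays bright should be treated as autofluorescence, although trace envelope protein would remain possible.

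Meanwhile, her paragraph should claim plasma membrane localization alone and call the halos possible autofluorescence.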